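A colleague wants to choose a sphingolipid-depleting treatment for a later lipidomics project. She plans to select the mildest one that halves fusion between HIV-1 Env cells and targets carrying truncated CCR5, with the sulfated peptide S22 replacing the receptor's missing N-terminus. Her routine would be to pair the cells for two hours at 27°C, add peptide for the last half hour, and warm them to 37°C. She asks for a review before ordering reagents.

The peptide should go in earlier. There is at least one Env for which this late addition gives about the same fusion as omitting the hold, while peptide present throughout gives severalfold more. What counts is time spent with S22 during the hold. Her routine could therefore take two extra hours and still leave a small signal, making a halving hard to locate and the choice of treatment unreliable.

She should add 200 μM S22 as she combines the cells, keep it there for 2 h at 27°C, and then allow 2 h at 37°C. Since her Env and receptor density may behave differently, she should first use untreated targets to compare this with direct 37°C coculture at the same dose. Each schedule needs its own no-peptide wells for background subtraction.

A clear increase in peptide-dependent fusion means using the full schedule for every treatment and vehicle control. Without one, she should work directly at 37°C. In either case, she should drop the late addition before selecting her treatment.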